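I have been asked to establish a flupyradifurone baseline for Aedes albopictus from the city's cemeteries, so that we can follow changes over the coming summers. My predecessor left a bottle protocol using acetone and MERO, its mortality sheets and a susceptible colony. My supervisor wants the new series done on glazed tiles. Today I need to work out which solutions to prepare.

My instinct is to scale by area, which would do for a plain-acetone insecticide. But this one needs MERO, so tiles could demand a hundred times more or worse, and I would mistake survival for resistance.

I'll settle the adjuvant first, since changing it could shift the whole curve. I'll try 2000 ppm alone to check that our Aedes tolerate it. Holding that constant, I'll test the colony at fivefold steps from 500 to around 0.006 mg/m². The guidance comes from limited Anopheles work, so I'll repeat with fresh coatings and keep bottles alongside.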